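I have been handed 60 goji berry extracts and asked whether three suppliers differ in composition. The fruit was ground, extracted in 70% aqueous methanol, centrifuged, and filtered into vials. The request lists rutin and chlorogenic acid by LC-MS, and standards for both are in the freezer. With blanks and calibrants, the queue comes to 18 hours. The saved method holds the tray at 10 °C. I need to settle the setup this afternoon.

Goji makes me pause over that temperature, because the fruit is rich in zeaxanthin dipalmitate. In a concentrated pigment extract, that very apolar ester can lose signal hour after hour in a cold tray, probably because it crystallizes. If I were measuring it, I would choose 20 °C and rely on an antioxidant for protection.

But my vials contain aqueous methanol, and my targets are two polar phenolics. They stay dissolved in that solvent at ordinary extract concentrations, so warming the tray would gain me nothing. I will leave it at 10 °C, where cooling does its usual job of slowing degradation and evaporation.

The rest is routine. I will prepare calibrants in the same solvent, shuffle the three suppliers across the queue, and inject a pooled extract at the start and after every ten samples. Once the blanks and pooled injections look acceptable, I will convert areas to concentrations, correct for extract volume and fruit mass, and compare the suppliers. The run can start today.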